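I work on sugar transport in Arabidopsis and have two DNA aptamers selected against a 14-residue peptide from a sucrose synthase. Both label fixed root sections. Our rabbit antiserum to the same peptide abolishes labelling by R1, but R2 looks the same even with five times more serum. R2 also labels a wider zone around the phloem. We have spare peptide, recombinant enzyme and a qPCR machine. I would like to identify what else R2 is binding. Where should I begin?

Begin by finding out whether R2 can bind the peptide while your antibodies are holding it. You have not yet shown that it binds anything else. A linear epitope can be just seven or eight residues long, so your peptide has room for two. The rabbit may have responded to only one, whereas aptamer selection is indifferent to immunogenicity. Extra serum would then add only more antibodies to the same site.

1. Bind antibodies from your blocking serum to protein A beads, wash, and divide the beads in two.
2. Incubate one portion with 3 µM peptide and the other with buffer for an hour. Wash three times. This matters because the test depends on the remaining peptide being held by antibody. Beads made with pre-immune serum will reveal nonspecific sticking.
3. Expose samples of both portions to 1 µM R2 for an hour. Run R1 separately as the negative control.
4. Wash three times, release the DNA with 0.15 M NaOH, and neutralise with equimolar HCl.
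5. Measure replicates by qPCR against a standard curve, and divide copies recovered with peptide by copies recovered without.

If R2 is enriched while R1 stays near background, separate epitopes are supported.

Next, return to the roots. Premix 250 nM R2 with 12.5 µM recombinant enzyme and leave the enzyme present throughout staining. Labelling should weaken. An aptamer to an unrelated protein should be unaffected, which shows that the enzyme is not simply soaking up DNA. Also use R2 for a pull-down from root homogenate, and blot with an antibody to the enzyme.

The wider zone could reflect epitope exposure, so see whether the patterns converge after heat-induced antigen retrieval.

Keep R2 if the tests agree, although a knockout line is the stronger check for additional targets. If they fail with working controls, a search for another binding partner becomes worthwhile.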